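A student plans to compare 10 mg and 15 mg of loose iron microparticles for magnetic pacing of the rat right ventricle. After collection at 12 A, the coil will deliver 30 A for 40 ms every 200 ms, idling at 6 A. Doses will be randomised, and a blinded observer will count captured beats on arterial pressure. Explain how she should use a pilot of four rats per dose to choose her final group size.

Model answer. A pilot estimates useful variation only if the stimulus works, and this one keeps its moving parts under load throughout. Where a response depends on a collision, the colliding body must be freed between attempts. Otherwise it just bears down more or less heavily, and calculations of peak force give false reassurance.

Here the idle current is half the collection current. A hold of that size keeps particles in the ventricle but almost eliminates pacing, probably because they no longer loosen and hit the wall. Both groups would score close to zero. The tiny difference might suggest that an enormous study is needed, while the tiny variance, combined with a preset target difference, might suggest that very few rats would do. Neither estimate would describe working pacing.

She should therefore correct the waveform before spending any pilot animals. The field must be fully off for most of each cycle, despite the washout that this allows. After steady collection during injection and for another 30–60 seconds, she should apply square pulses of 24 A for 40 ms, separated by 160 ms at 0 A, using a low-coercivity core and verifying the current. At 15 mg, with the sinus rate below 5 Hz and a collection field of about 0.2 T and 42 T/m, she can expect about 4–20 seconds of capture, with an occasional failure, while the response at 10 mg remains to be measured. She should then calculate group size from the spread of these counts, failures included, and the smallest dose effect worth detecting.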